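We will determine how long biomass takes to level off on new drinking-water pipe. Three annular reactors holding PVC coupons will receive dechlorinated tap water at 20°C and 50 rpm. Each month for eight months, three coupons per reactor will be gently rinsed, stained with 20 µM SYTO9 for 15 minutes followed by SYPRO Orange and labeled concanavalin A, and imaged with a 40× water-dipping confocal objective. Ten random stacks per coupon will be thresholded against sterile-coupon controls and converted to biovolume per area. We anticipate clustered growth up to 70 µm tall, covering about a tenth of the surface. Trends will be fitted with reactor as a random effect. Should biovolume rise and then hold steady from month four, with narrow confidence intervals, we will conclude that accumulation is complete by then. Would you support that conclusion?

A flat biovolume curve would show that the stained, visible volume had stopped increasing, so the issue is whether biomass could keep rising without changing that volume. Picture a cell near the base of a cluster. Early on, it is loosely surrounded and easily reached by dye and light. Months later, it may lie beneath tens of micrometers of cells, matrix and trapped minerals. Its descendants can fill gaps in the matrix, yet a voxel already above threshold counts only once, however much material it gains.

That cell may also become harder to see. Free SYTO9 should diffuse 70 µm in roughly a minute or less, so your concentration and staining time are plausible, although binding in the outer layers will slow it. Concanavalin A is much larger and binds the matrix as it enters, and scattering further dims deep layers. Older, denser clusters could therefore be increasingly undercounted. With only a tenth of the surface covered, you should still detect new colonies and outward growth, so the blind spot is mainly filling within existing clusters. It would affect all three reactors alike, and narrow confidence intervals would not reveal it.

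Other concerns carry less weight. Gentle rinsing should mostly remove unattached material, and the dipping objective keeps the biofilm hydrated and uncompressed. Sterile coupons account for PVC background, though they cannot show what is missed inside a cluster. Patchiness adds noise, but ninety stacks a month and tight intervals would largely answer that. Continued growth balanced by detachment would still be a real leveling of biomass.

I would not support the conclusion from imaging alone, because I see a moderate risk that biovolume levels off before biomass does. Add one independent measurement, such as total organic carbon per area, on material thoroughly recovered from extra unstained coupons at months two, four, six and eight. If that also holds steady from month four, I would be fairly confident that net accumulation had leveled off through month eight.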